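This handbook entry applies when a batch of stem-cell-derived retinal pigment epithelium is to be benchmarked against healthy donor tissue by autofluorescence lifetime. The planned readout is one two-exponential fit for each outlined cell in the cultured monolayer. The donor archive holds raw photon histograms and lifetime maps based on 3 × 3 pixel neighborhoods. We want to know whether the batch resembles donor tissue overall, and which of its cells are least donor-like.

1. Reanalyze the donor files with the batch's method, at similar photon counts. Whole-cell fits of healthy pigment epithelium read longer than neighborhood fits, perhaps because additional photons fill in the slow tail. The archived maps could therefore make a good batch look abnormal.

2. For both materials, omit partial cells and one-pixel borders, then sum each cell's raw histograms. Fit two exponentials by maximum likelihood, with a 300-photon minimum to exclude sparse decays.

3. Calculate phasor coordinates g and s, the photon-weighted averages of cos(2πft) and sin(2πft), for arrival time t and laser repetition frequency f. In native tissue these repeat very well per cell, whereas fitted components repeat poorly.

4. Fit several recordings both ways, and compare forward with backward scans cell by cell. Experience differs across laboratories, and counts and algorithm can alter the offset, so we need our own figures for offset and repeatability.

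5. Judge the batch against the reprocessed donors on image-average lifetimes and weights, which repeat well. Identify its least donor-like cells by g and s.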